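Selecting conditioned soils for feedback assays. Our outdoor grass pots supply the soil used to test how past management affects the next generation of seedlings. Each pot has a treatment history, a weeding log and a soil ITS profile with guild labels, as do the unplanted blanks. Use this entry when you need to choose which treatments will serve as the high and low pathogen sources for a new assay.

A pot's pathogen score arises by matching reads to genera, giving each genus a typical lifestyle, and adding up everything that attacks any plant. Old outdoor pots often grow moss, so its parasites enter the sum. One such fungus can make a treatment score high without adding any known threat to our grass, leaving the assay with a false contrast. Steps 3 and 4 matter most.

1. Score moss, liverwort and weed cover in all pots and blanks, using photographs for dismantled pots. A complete weeding log is insufficient because moss stays when seedlings are pulled.

2. Break the score into variants and genera. Divide each taxon's high-minus-low difference in mean relative abundance by that of the guild. A value near one means that it accounts for about the whole contrast. Test genera with negative binomial models and false discovery rate correction, since totals can also hide responses.

3. Verify the main contributors' identities and look up their hosts. Class them as plausible pathogens of our grass, generalists or specialists on other plants. Do not infer the host from absence in blanks, which also differ in shade, moisture and accompanying organisms.

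4. Model abundance and diversity again without the dominant taxon, and without other plants' specialists. File the effect sizes from each run. This shows whether any contrast survives, and whether a diversity change merely reflected one fungus's influence on evenness.

5. Choose sources according to the fungi that could infect our grass, retaining a dominant taxon if it qualifies. If only a moss parasite separates the treatments, record its response, but do not label the soils high and low or invoke grass defences.

6. Examine or sequence moss and grass separately, and test the suspect against moss cover. Evidence for this problem is still scant, and host records cannot prove infection in our pots.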